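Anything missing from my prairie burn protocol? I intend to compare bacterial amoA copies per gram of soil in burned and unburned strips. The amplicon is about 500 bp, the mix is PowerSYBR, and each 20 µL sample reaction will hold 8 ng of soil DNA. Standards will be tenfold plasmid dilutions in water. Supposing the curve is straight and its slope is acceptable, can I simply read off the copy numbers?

No, those numbers would be inflated. In this assay, wells with very little total DNA, like your standards, amplify less efficiently than soil extracts. The difference compounds every cycle, and an acceptable slope can conceal it. Adding non-target carrier DNA largely closes that gap and reduces the overestimate. Use pUC19, provided your primers don't match it, at 0.05 ng/µL final. Stay at or below 0.1 ng/µL, since more gives artifactual efficiencies above 100%. Put 1 ng per reaction into the whole master mix, so that your standards, prairie samples and blanks all get it.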